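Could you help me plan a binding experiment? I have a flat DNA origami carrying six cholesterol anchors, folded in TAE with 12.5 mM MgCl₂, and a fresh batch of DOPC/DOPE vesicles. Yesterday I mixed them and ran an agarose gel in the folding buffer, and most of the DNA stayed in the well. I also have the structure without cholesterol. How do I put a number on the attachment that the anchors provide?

First remove magnesium from the origami, vesicles, gel and running buffer. It bridges DNA to zwitterionic headgroups, so yesterday's shift may overstate anchoring. Adding NaCl alone is unreliable because sodium disperses in the wells, where magnesium from the running buffer could restore adsorption.

Exchange both structures into 50 mM HEPES, 500 mM NaCl, pH 7.6, using a prerinsed 100 kDa filter and five 400 µL washes (1,500 × g, about two minutes each). The salt can keep them folded, which you should confirm by atomic force microscopy. Remake the vesicles in this buffer.

Try 2–5 nM origami with 0, 10, 25, 50, 250 and 500 µM lipid for an hour at room temperature. Run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 90 minutes in ice water. The bound fraction is 1 − I/I₀, where I and I₀ are free-band intensities with and without lipid.

Results differ between labs, so check that your anchored band shifts progressively while the cholesterol-free version stays unshifted at 500 µM lipid.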